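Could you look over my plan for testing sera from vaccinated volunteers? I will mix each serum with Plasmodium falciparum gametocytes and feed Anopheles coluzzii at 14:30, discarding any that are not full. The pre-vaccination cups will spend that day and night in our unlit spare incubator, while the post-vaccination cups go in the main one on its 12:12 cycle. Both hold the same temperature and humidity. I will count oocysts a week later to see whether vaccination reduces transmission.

Change the housing first. Mosquitoes kept dark around the meal become infected more often and carry more oocysts, so your unlit incubator would flatter the vaccine. Feeding together and discarding partial feeders cannot be trusted to prevent this, because the difference appears even with similar meal sizes. Put both kinds of serum in each incubator, and enclose all cups identically. Keep them dark for three hours before the meal, under foil during it, and in opaque containers for about 18 hours after it. Then return everyone to the same 12:12 cycle.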